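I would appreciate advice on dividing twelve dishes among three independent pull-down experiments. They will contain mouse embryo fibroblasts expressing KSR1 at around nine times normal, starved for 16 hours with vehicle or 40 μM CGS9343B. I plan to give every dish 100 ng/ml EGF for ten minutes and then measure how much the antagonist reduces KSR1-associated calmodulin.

EGF itself eliminates almost all recoverable complex in these cells within about a minute. CGS9343B prevents this without affecting resting binding, so expect more calmodulin with drug. Stimulating every dish would disguise that preservation as a gain.

Extract and wash in 1 mM calcium, which the interaction needs. Normalize calmodulin to recovered KSR1, then compare each stimulated sample with its matching unstimulated one. Vehicle should fall almost to zero while drug holds steady.

Assign four dishes to each experiment: vehicle alone, vehicle with EGF, drug alone and drug with EGF.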